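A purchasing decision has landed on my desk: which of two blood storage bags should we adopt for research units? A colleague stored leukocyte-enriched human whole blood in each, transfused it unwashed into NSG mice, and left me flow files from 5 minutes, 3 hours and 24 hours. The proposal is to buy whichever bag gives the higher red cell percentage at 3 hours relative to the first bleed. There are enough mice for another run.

Before ranking bags, I have to consider that denominator. Human cells are partly sequestered by 5 minutes, and with this product they appear to return over the following 2–4 hours. I expect the 3-hour values to exceed 100%. A bag could win just because more of its cells vanished early and then came back. The 24-hour files won't rescue the comparison, since few human red cells last that long.

I'll base the purchase on a new run.

First, and most important, I'll compare leukoreduced red cells from one donation split between the bags. That should remove the rebound and leave a decline, typically halving within several hours.

Second, I'll match body weights and inject around one billion cells in 200 µl throughout. Clearance seems saturable, so an underdosed group would make its bag look bad. An additional group will get diamide-damaged cells, which should disappear faster from about 4 hours and show that I can detect poor quality.

Third, every dose gets about 20 µl of washed fluorescent mouse red cells. I'll check that the red cells themselves glow, then measure human cells per tracer cell in the mixture.

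Fourth, I'll bleed everyone at exactly 3 minutes and continue past 4 hours. If anyone insists on a whole blood arm, it needs a pilot sampled closely from 1 minute to map its trough.

Fifth, I'll divide the human-to-tracer ratio in each sample by the injected ratio, checking that the tracer stays stable. This recovery captures early loss without a blood volume estimate. I'll rank the bags on it and attach raw and baseline-normalized frequencies.

Finally, I'll test fitted half-lives against the actual 50% crossings, because a straight-line fit can roughly double the estimate.

The assay has had little independent validation, so I want the ranking to hold with another donor before we order.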